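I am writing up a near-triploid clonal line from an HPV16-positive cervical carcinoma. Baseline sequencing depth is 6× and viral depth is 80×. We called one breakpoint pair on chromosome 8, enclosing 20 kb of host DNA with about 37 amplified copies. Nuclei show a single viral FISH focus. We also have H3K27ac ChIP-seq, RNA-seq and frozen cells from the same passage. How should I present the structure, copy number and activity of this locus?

Shallow sequencing finds junctions most readily when they are repeated, as they are wherever viral and host DNA have been amplified together. A head-to-tail run of pure virus meets host DNA only twice and may leave no breakpoint call. It can also be too faint or too close to form a separate focus. Even your well-matched numbers leave room for one, so establish the split before assigning copies.

1. Start from ploidy × viral depth / baseline depth, here 3 × 80 / 6 = 40 copies per cell. Make sure the flanking figure excludes unamplified alleles.
2. Run the first decisive test, a Southern blot with a viral probe. An enzyme with no viral site reveals episomes. An enzyme with one site releases 7.9 kb units from episomes and tandem virus, whereas alternating repeats yield junction fragments predictable from your breakpoints. Measure f, the junction signal divided by total signal.
3. Run the second, fiber-FISH, on combed DNA with contrasting viral and chromosome 8 probes and a counterstain. Score about a hundred virus-positive fibers, keeping those that lack host signal.
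4. Size alternating arrays by counting viral spots. For continuous tracts, allow about 4 µm per genome if your calibration is 2 kb/µm. Breakage makes the highest counts most informative, although very long arrays may represent a minority of cells. Do not treat fiber percentages as copy percentages.
5. Check the spot count against f × 40 and the 37 flanking copies. Use your frozen passage, because copy numbers drift.
6. Present viral ChIP/input as a mean across arrays, and base locus-specific claims on junction-spanning fragments and flanks. Compare fusion transcripts with total E6/E7 RNA to see whether this locus explains expression.

Fiber-FISH alone will not locate any extra array. If you skip the structural work, state that virus-only arrays remain possible alongside the alternating one.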